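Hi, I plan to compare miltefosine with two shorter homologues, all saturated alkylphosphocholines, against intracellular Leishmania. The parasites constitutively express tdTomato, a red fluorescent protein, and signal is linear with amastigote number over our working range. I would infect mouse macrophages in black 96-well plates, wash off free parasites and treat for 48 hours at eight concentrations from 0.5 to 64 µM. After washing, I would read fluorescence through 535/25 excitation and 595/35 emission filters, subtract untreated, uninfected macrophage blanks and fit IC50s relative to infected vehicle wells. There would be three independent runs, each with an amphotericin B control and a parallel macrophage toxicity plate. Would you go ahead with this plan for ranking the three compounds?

The thing to work out is whether anything besides parasite number could change the red signal differently for your three compounds. Your blanks are untreated, so a drug that fluoresced or absorbed in those bands would escape correction. But saturated alkylphosphocholines have no visible chromophore, shortening the chain does not create one, and you wash before reading. The filters suit tdTomato too, so I see no case for extra compound blanks.

These molecules are also surfactants, and their membrane activity depends on chain length. Could the higher doses strip off infected macrophages and look like parasite killing? That is possible near 64 µM, but your parallel toxicity plate is there to identify that range. From general knowledge, miltefosine usually inhibits intracellular amastigotes at low micromolar concentrations, below substantial host toxicity, although species differ. Direct disruption of the reporter seems unlikely, since folded fluorescent proteins tolerate mild detergents well.

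What about fluorescence lingering after the parasites die? tdTomato is stable, so the signal may lag behind killing and raise the apparent IC50s. To reverse the ranking, though, that lag would have to differ appreciably among close homologues that probably act in similar ways. Nothing here suggests that it does. You have a linear relationship with amastigote number, and amphotericin B will show whether killing produces a clear fall within 48 hours.

Chain length could also alter serum binding and uptake, but those are part of potency in this cellular assay, and all three compounds face the same conditions. The shorter homologues may well be weaker, perhaps failing to reach half inhibition. Even then, an IC50 above 64 µM is an informative result. If both ended up there they would remain unordered, but that possibility hardly justifies redesigning a twofold series that should bracket miltefosine. Three independent runs will show whether the differences exceed variation between experiments.

I am reasonably confident that this will give a fair comparison of their activity at 48 hours. Yes, I would go ahead with the plan as written.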